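Dear student,

A protease engineer would naturally take trypsinogen's leading segment for a simple safety catch, replaceable by any cleavage site. But exchanging it lowers both yield and activity after cutting, possibly because it also helps the protein fold or present the site. A perfectly good site may be rejected.

An enzymologist may be equally trusting of alanine as a way to block phosphorylation. At one serine of phospholipase D1, it reportedly destroys resting activity as well, for reasons unknown, inflating phosphorylation's role. Glutamine preserves that activity. Both researchers make one edit and suffer two losses, which brings me to your plan.

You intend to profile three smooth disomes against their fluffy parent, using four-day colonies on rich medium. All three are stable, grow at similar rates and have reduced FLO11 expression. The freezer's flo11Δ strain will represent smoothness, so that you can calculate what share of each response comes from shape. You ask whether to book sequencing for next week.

Your date depends on whether that reference differs in only the respect you intend. When one part serves several purposes, its removal makes the purpose you had in mind look too influential. Flo11 is your leading segment: it looks like a simple adhesin, yet deleting it changes many genes, even its own regulators, probably by feedback. Your disomes may echo that response because they too are short of Flo11, so all three shares risk being much too high.

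Please book later. A colony can go smooth with very little change in expression, and you need a strain that can reveal this. Allow time to make two independent cis3Δ isolates in the parent, grow them for four days, and confirm smoothness with most FLO11 expression intact. Then harvest everything together, including two flo11Δ isolates. Base your shares on the quietest equally smooth mutant, and report overlap confined to flo11Δ separately, as a possible response to reduced Flo11.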